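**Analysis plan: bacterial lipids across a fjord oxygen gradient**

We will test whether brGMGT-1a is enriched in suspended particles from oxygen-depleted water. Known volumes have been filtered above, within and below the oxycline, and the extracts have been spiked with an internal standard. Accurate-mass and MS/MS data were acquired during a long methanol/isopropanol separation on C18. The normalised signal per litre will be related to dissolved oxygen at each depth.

The usual approach would predict early elution from the behaviour of bridged isoprenoid lipids, but such a window would probably miss brGMGT-1a and invalidate the oxygen comparison. We will instead begin with the minute following brGDGT-1a, anticipating two peaks at m/z 1019.994 with lags near 0.4 and 0.7 minutes. Both will enter the analysis if their spectra show the suppressed alkyl chain loss that separates them from isomeric brGDGT-1b. Because support for these lags is limited to one method, we will first measure them in a reference extract.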